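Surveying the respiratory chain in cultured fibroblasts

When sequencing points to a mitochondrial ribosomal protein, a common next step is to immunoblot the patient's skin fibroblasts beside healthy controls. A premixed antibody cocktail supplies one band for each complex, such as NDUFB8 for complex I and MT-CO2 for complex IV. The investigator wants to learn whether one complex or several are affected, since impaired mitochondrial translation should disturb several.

A quick reading can yield a false diagnosis of isolated complex I deficiency and lead to rejection of the causal gene. In fibroblasts with partial loss of MRPL42, NDUFB8 falls while MT-CO2 appears normal, yet complex IV is deficient as well. Its activity is low, as are nuclear-encoded COX4 and many other subunits. Being made by mitoribosomes does not guarantee that a subunit will report their failure.

Include a COX4 blot and a complex IV enzyme assay from the outset. Detect COX4 in its own channel or on its own membrane, as it migrates near NDUFB8. Working in the linear range, normalize to total protein and calculate patient-to-control ratios for COX4 and MT-CO2 from the same lysates. A fall in COX4 alone exposes a loss hidden from the cocktail, and the assay tests function directly.

A reduced MT-CO2 band, which can occur with MRPL44 defects, remains informative. How often a normal band misleads across other genes is not established. Faced with one, keep the candidate gene and complete both additional measurements before classifying the deficiency.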